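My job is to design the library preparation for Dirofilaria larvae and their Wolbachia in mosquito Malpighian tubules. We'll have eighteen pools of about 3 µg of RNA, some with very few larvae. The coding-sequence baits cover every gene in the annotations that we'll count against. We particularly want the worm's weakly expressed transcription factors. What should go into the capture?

Losing unbaited genes would be the obvious fear, but the panel covers our whole list.

It's tempting to let one selective step do all the purifying for both organisms. Yet selectivity shown for one kind of target may not hold for the next, and when unwanted material uses up a fixed sampling effort, the rarest signals disappear first.

For me those are the transcription factors. Total RNA could give a reassuring 90% coding for Wolbachia and only 20-30% for the worm, with masses of multimapping rRNA, especially in sparse pools. I could wrongly score those genes as off.

Since baits may not substitute for poly(A) selection, I'll split every extract. Wolbachia gets a total RNA library, and the worm gets a poly(A)-selected one, budgeted at about half of mapped reads counting. The carryover is unexplained and reports conflict, so I'll try the sparsest pool both ways, map to all three genomes with multimappers kept, and set depth from the fractions I measure.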